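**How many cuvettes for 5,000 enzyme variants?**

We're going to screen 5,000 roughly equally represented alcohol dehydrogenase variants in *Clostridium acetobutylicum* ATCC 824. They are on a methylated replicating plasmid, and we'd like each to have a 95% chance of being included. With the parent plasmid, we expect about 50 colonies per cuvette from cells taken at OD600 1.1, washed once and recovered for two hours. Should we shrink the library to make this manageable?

**Best answer:** Don't shrink it yet. The number of transformants needed is −5,000 × ln(0.05), or about 15,000. That means 300 cuvettes at your present yield, but that yield depends heavily on your method.

Take the cells at OD600 0.2–0.25, growing a larger culture if you need more. Give them two washes in ice-cold anaerobic sucrose-phosphate buffer and add DMSO to 10% (w/v). Pulse 590 µL with at least 10 µg of DNA at 2.0 kV, 25 µF and infinite resistance, using a cuvette large enough. Then give them at least four hours in anaerobic 2×YTG at 37°C. Keep all these changes together.

For a single methylated replicating plasmid, the increase is on the order of 3,000-fold, but experience is mixed across labs and that figure isn't established for libraries. Try both methods with the parent plasmid, and repeat a clear win on a new batch. Then pilot the library with the winner, plating dilutions. Divide colonies by the fraction plated to get transformants per cuvette, and divide 15,000 by that number to decide how many cuvettes to run.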